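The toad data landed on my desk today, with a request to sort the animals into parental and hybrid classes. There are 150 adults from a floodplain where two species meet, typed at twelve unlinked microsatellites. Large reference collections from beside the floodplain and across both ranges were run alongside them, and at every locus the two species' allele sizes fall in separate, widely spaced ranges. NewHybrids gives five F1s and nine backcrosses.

Fourteen of 150 on a small panel would worry me if the species shared allele lengths. In that case pure animals can draw combinations that look mixed, and the program can produce an apparent hybrid zone from error alone.

Here, though, the sizes don't overlap at any locus, and that holds in plentiful references from both near and far. The markers are demonstrably diagnostic. A pure toad has no pool of shared alleles from which to assemble a hybrid-looking genotype, so I can take the ordinary route without commissioning SNPs.

I'll check convergence and look over the genotypes as I always do. An F1 should have one allele from each species at all twelve loci. A first backcross should be mixed at about half, with the remainder all from one species. Its chance of looking entirely pure is (1/2)^12, or 1 in 4,096, although later backcrosses will slip through more easily.

Then I'll tabulate the classes with their probabilities and report that the species hybridize, with recent hybrids making up about 9% of the sampled adults.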